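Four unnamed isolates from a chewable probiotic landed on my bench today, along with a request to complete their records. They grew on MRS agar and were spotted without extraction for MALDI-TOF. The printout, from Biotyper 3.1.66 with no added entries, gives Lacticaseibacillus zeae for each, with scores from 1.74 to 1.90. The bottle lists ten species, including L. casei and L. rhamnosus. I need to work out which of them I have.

These scores arise from comparing a smear's protein profile with stored spectra, and close relatives look alike. Even with thirteen entries, L. rhamnosus can lose to L. zeae. That makes it my leading candidate for supplement colonies called L. zeae at 1.7–2.0, although kinship would suggest L. casei. My first test will be an L. rhamnosus-specific PCR, with a positive control and with L. zeae, L. casei and L. paracasei controls that must stay negative. The evidence is thin, so the records remain provisional until a second, independent test supports the result.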